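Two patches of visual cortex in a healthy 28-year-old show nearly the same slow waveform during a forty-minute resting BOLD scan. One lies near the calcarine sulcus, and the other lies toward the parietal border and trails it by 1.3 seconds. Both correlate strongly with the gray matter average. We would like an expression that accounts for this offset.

Attribute the offset mainly to local hemodynamic response timing. Each patch's signal is a trigger convolved with its vascular response, so approximately, lag = arrival + response delay. Subtracting between patches gives 1.3 = Δarrival + Δresponse. With arterial Δarrival at most about 0.5 seconds, Δresponse is roughly 0.8 seconds or more. Network signals undergo similar convolution, so removing the global signal leaves Δresponse behind. Support for this account is mixed, so check it by making Δarrival nearly zero with a wide-field checkerboard. A similar lag pattern should persist.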